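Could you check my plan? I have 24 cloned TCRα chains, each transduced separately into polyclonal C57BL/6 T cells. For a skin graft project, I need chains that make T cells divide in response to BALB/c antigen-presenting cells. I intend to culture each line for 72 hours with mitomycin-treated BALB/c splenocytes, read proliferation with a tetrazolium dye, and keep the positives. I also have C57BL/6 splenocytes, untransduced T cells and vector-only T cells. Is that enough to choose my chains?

T cells can kill a target while barely dividing in response to it. That matters when proliferation against tumor cells is used to select killers, possibly because tumors give little costimulation. Such a screen needs a parallel test on splenocytes of the tumor's MHC haplotype. Your stimulators, however, are already splenocytes, and division in response to them is the very property you want. Go ahead as planned.

1. Treat splenocytes from both strains with 25 µg/mL mitomycin C for 45 minutes at 37°C, then wash three times.
2. Combine 300,000 stimulators with 100,000 responders in 200 µL in round-bottom wells. Set up triplicates, and include responders alone.
3. Handle the untransduced and vector-only cells identically, and read all wells at 72 hours.
4. Repeat the experiment independently, and analyze it by ANOVA with Tukey's correction.

Keep a chain when its BALB/c response significantly exceeds its own syngeneic and unstimulated backgrounds, as well as the BALB/c responses of both control populations. Those chains can go into your graft project.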